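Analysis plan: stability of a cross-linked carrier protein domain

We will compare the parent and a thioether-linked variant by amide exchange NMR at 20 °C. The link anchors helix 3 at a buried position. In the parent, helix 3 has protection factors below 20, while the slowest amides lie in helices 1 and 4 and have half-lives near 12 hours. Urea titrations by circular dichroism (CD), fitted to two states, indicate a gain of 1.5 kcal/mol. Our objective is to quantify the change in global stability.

Titration curves at 222 nm arise from the summed loss of all helices, whereas the slowest exchange arises from opening of the most persistent structure. Helix 3 is labile despite its burial, so anchoring it could displace the titration with little effect on the core. We therefore anticipate a core rate ratio near one and regard the CD-derived thirteenfold slowing as a probable maximum.

Both proteins will share a schedule concentrated between 3 and 36 hours, targeting 5% precision in rates. Because precedent is slim, spectra on days 7 and 20 will cover a large effect. Initial one-dimensional spectra will capture amides beside the link, where greater slowing is plausible.

After verifying EX2 behavior, matching buffers and checking oligomeric state, we will calculate PF = k_intrinsic/k_observed. The primary outcome will be RT ln(PF_variant/PF_parent) for the most protected amides in helices 1 and 4. Helix 3 will be reported separately.

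Should the outcome fall well below 1.5 kcal/mol, we will test for local stabilization through narrower amide lines, more helical chemical shifts and slower proteolysis.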